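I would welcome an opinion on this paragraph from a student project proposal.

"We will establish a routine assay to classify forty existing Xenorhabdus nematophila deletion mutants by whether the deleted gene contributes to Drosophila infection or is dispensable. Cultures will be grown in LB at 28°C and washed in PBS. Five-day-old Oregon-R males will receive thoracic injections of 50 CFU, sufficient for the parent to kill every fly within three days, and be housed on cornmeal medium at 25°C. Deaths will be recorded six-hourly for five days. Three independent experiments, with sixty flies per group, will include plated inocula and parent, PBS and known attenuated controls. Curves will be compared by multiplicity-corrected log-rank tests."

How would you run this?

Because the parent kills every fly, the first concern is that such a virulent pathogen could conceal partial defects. Recording time to death should catch mutants that grow much more slowly, but would every defect produce a delay? Consider a gene that helps the first few cells withstand the fly's defences. If 50 CFU overwhelms those defences with room to spare, the mutant may establish itself anyway and kill on almost the usual schedule. Its weakness is most likely to show where the fly has some chance of winning. Fifty cells sounds few, but complete killing gives no indication of how far above that point the dose lies. The attenuated controls show only that defects as large as their own are detectable, and replication would repeat any saturation. Real contributors therefore risk being labelled dispensable.

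Sampling noise limits how low the dose can go, but there is room. At a mean of 10 CFU, delivery varies by about a third and almost no fly receives nothing. At 3 CFU, about one in twenty escapes infection by chance.

I would first titrate the parent down from 50 CFU in roughly threefold steps until about one fly in ten to twenty survives. I would then compare mutants with the concurrent parent at that dose and at three times it, using the planned plating to confirm matched inocula and assessing both timing and final survival.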